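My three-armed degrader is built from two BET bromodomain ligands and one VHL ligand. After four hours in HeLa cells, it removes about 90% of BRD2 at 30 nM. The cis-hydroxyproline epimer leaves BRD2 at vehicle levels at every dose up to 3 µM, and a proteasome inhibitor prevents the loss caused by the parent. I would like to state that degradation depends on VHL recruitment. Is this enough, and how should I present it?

A quick epimer comparison can wrongly dismiss VHL when a degrader also recruits CRBN, because higher epimer exposure lets that second ligase compensate. Your other two arms both bind the target, so there is no second ligase to take over, and the epimer works as an ordinary yes-or-no control.

Go ahead and state that degradation depends on VHL recruitment. Plot both dose responses normalized to vehicle, show the replicates, and include the proteasome inhibitor rescue. You do not need knockout lines or a live versus lysed engagement assay to support this claim.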